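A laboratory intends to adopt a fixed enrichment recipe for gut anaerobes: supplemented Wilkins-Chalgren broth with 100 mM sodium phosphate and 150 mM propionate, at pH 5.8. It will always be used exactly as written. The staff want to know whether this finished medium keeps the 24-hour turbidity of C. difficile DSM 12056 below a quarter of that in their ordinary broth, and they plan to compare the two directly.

Start with what determines a reading. Let T₀ be blank-corrected turbidity in ordinary broth. Write H, B and A for the factors by which the pH change, the buffer and the acid multiply growth, and J for any additional effect of combining buffer and acid. The finished medium then gives

T = T₀ × H × B × A × J.

Dividing by a buffer-only culture at the same pH leaves A × J. This causes trouble when someone wants A, the acid's own effect, because J can be far below one even when B equals one. That happens with this strain, whose inhibition by propionate becomes almost total in otherwise harmless 100 mM phosphate. Separating A from J requires varying the buffer.

Here, however, the recipe is fixed and the question concerns the whole medium. The required quantity is

R = T/T₀ = H × B × A × J,

which the two planned cultures measure directly. Any interaction is properly part of the recipe's performance.

Inoculate replicates of both broths equally, subtract their sterile blanks at 24 hours, and calculate R. Accept the medium if R is consistently below 0.25.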